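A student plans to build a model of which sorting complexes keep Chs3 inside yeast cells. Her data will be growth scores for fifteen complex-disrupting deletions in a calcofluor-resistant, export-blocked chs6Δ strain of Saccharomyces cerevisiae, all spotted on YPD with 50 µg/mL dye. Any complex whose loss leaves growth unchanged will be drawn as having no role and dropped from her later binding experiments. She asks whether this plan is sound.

Does unchanged growth justify dropping a complex?

No. Partial chitin restoration can leave cells fully resistant on that plate, so her model could omit real contributors.

Would doubling the dye protect the model?

Not reliably. Limited evidence suggests that this can inhibit mutants without extra chitin, which could add false contributors.

What should come before the model?

She should add buffered synthetic complete plates at 50 µg/mL and dye-free controls, confirm that a known weak suppressor separates from the parent in her background, and measure chitin before making any key inclusion or exclusion.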